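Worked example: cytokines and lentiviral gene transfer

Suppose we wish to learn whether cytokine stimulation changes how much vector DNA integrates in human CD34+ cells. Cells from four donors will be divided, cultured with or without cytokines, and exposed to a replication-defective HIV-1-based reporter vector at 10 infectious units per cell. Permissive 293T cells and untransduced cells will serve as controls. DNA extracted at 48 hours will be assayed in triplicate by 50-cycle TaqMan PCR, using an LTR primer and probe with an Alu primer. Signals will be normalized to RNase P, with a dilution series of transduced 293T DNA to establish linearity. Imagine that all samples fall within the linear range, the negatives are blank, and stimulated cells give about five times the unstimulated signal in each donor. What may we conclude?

I first wonder how many integrants this assay misses. Roughly a million Alu copies in three billion bases gives one every 3 kb, unevenly spaced, so many proviruses will amplify poorly. That lowers both signals, however. To manufacture the result, cytokines would have to make the average insertion five times more detectable. Both cultures contain many independent insertions with the same preference for active genes, so I expect only a small difference.

Could unintegrated DNA interfere? It might outnumber proviruses tenfold or more, but the LTR primer alone copies it linearly, at most about fiftyfold, against the millionfold or greater gain of exponential amplification. Reagent exhaustion also seems unimportant, since the samples lie in the linear range.

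Timing matters a little more. Reverse transcription and integration take roughly a day in cycling cells and can take several in resting ones, so the gap might narrow later. Division itself doesn't inflate the ratio, because proviruses and RNase P replicate together.

I conclude that cytokine stimulation gives about five times as much integrated vector DNA per genome at 48 hours in these donors. That is a relative measurement at that time, and it doesn't identify which step, from entry to integration, improved.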